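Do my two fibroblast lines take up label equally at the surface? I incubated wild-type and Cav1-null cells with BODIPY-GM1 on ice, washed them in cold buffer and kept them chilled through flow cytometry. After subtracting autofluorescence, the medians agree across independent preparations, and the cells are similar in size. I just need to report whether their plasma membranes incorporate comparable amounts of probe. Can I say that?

A hasty write-up might call this "normal lipid sorting," which you have not measured. Sorting defects in these knockouts can hide at 15 minutes and emerge after 3 hours with 5 µM probe at 37 °C plus a 1-hour chase. Reports are mixed, so check that yourself if you ever study sorting.

Your cells stayed cold, however, and your question concerns surface incorporation. Endocytosis is essentially stopped, making this the right assay. Report the knockout-to-wild-type ratio of corrected medians with its confidence interval, and state that labeling is comparable.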